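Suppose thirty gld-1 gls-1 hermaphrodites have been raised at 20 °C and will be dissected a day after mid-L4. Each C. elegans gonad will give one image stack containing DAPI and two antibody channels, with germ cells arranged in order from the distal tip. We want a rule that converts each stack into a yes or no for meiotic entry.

A meiotic stain appears only when cells have entered meiosis and carry detectable antigen. A blank channel therefore means that either condition failed. Losing RNA regulators can break the second alone, as with the standard marker HIM-3 in gld-1 gls-1.

The rule must consequently use other effects of entry. REC-8 declines in the nucleoplasm, chromosomes cluster into crescents, and SUN-1 becomes phosphorylated at the nuclear envelope. Since mitotic cells can also carry phospho-SUN-1, require these together. Stain for REC-8 and phospho-SUN-1, and answer yes when envelope labeling lies beyond a boundary of reduced REC-8 and crescents.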